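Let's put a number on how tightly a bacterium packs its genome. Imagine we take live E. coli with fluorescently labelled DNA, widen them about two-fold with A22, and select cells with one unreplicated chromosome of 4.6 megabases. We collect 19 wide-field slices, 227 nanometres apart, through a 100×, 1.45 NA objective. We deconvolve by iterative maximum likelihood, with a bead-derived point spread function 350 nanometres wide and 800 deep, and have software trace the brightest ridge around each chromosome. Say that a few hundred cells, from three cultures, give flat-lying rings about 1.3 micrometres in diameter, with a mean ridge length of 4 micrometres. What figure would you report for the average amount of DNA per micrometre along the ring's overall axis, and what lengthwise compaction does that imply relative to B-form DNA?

We begin with 4.6 megabases per cell, and selecting single, unreplicated chromosomes fixes that amount. The DNA becomes fluorescence, the fluorescence becomes a blurred image, and the image becomes a ridge. Since we never convert brightness to mass, lost photons or modestly uneven labelling remove no DNA from our sum.

Could blur and deconvolution distort the length? Our ring is nearly four lateral blur widths across, so its opposite sides are well resolved. Blur pulls the ridge slightly inward, by roughly a few percent, and deconvolution partly reverses that. The poorer axial resolution matters little because the rings lie flat, and our stack spans about 4 micrometres, enough to contain them. A circle 1.3 micrometres across has a circumference of 4.1 micrometres, so the tracing is not adding appreciable wiggles or skipping large arcs.

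What does the ridge leave behind? It misses loops, supercoils and side branches, but their DNA is still counted in our 4.6 megabases. That folding is exactly what we mean by compaction along the overall axis, so it needs no correction.

We would report 4.6 divided by 4, or about 1.15 megabases per micrometre. At 0.34 nanometres per base pair, the genome would stretch about 1,560 micrometres as B-form DNA, giving a lengthwise compaction of about 390-fold, sensibly quoted as roughly 400-fold. This is an average around the ring, and local packing can differ considerably.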